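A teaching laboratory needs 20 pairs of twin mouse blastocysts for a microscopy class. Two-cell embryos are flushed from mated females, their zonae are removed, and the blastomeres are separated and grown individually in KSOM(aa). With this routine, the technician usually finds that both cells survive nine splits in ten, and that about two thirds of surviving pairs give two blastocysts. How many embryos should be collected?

Each usable pair must survive splitting, with probability s, and then form two blastocysts, with probability q. Thus n embryos yield n × s × q pairs on average, and n = 20/(s × q).

Borrowing q would be unsafe for split parthenotes, which can largely fail in KSOM(aa) and need their own media pilot, starting with a human IVF medium. These embryos come from matings, however, and KSOM(aa) supports fertilized halves, so the technician's rate applies. Keep the medium. Since 20/(0.9 × 2/3) rounds up to 34, collect about 40.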